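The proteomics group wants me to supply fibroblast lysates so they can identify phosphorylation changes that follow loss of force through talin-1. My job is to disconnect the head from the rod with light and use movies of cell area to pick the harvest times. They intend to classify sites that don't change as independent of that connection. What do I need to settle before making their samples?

Their whole classification rests on my really disconnecting talin. PhoCl after residue 447 won't collapse fibroblasts even with minutes of bright 405 nm light, so I could be handing over cells that are still pulling. I'll use AsLOV2-Zdk2 there, since gentle blue pulses then collapse many cells in tens of seconds.

That means making head–mCherry–AsLOV2(V416L) and Zdk2–YPet–rod, and confirming that only the combination rescues null cells in darkness. I'll film with 514 and 561 nm, leaving out 488 nm to avoid premature unbinding. Stimulation starts at 458 nm, about 3.2 mW/cm² and four scan iterations, repeated until harvest because the halves can rejoin. It must cover all the cells I collect.

I also need matching lysates from equally illuminated, light-insensitive AsLOV2 cells (C450A/L514K/G528A/L531E/N538E). If those shrink, my dose is too high.

Cells staying spread won't count as talin-independent without confirmed release and a mechanical challenge. I'll choose harvest times from color separation and area loss relative to baseline and unlit cells, and send samples only from conditions with demonstrated release.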